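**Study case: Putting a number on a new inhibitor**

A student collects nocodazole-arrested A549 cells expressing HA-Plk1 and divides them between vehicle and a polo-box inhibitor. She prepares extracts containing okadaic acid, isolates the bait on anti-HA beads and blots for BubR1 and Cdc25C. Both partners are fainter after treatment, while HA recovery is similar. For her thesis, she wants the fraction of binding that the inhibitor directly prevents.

**Question 1. Why can her present blots not supply that fraction?**

BubR1, and probably Cdc25C, must be primed by Cdk1 before docking. Inhibiting Plk1 can erode that phosphorylation, possibly by interrupting positive feedback to Cdk1. Even with her additives, recovery can fall by around half for indirect reasons. Blocking half of the remaining binding would leave a quarter, so she would mistake 50% inhibition for 75%.

**Question 2. What should she measure, and how?**

She should follow the self-primed partner PBIP1/CENP-U. Her antibody must detect its phosphorylated forms, and her gel must resolve them, because the slower species is the one Plk1 brings down. She calculates:

- R = (phospho-PBIP1 signal − background) / precipitated HA-Plk1
- F = R(inhibitor) / R(vehicle)
- Apparent inhibition = 1 − F

She also scores phosphorylated and underphosphorylated PBIP1 separately in the starting extracts. Polo-box ligands can change kinase activity, and total protein would conceal a priming defect. A decline in the phosphorylated form means she should cut the incubation time or concentration.

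**Question 3. How can she test whether the loss is direct, and what remains uncertain?**

She mutates an inhibitor-contacting residue, shows in vitro that the protein resists inhibition yet binds phosphopeptide, and repeats the experiment with it. F559D serves for the W410/F559 allosteric pocket, whereas other sites need their own substitutions. A mutant unable to bind partners cannot reveal indirect loss.

Direct blockade predicts a low wild-type F and a resistant F close to 1. Whatever leaves fully resistant bait reflects indirect or off-target action. The untested correction 1 − F(wild type)/F(resistant) applies only if indirect effects multiply recovery equally in both lines.

Resistant bait can itself maintain PBIP1 priming, so the extract check remains necessary. Phosphorylation-independent binding is not assessed. Because the evidence is slim and inconsistent across laboratories, she should compare all three partners on both baits herself.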